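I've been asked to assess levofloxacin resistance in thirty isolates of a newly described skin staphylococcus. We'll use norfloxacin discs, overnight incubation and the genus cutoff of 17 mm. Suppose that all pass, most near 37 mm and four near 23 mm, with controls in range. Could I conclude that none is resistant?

I'd be judging a new population against other populations' normal values, which tends to hide whatever is different about it. Mouse anxiety testing has this problem: nursing mothers with pups bury hardly any marbles, so a test designed around ordinary mice cannot reveal a decrease.

My baseline would be unusually high, leaving room for a large drop without a failed screen. Good controls wouldn't reveal that, and I might wrongly declare resistance absent.

In *Staphylococcus pettenkoferi*, resistant isolates can pass at 22–25 mm, probably because its zones normally run around 36 mm. Such reduced zones need a levofloxacin minimum inhibitory concentration. I can only suspect the same here, so I'd measure it for those four and several typical isolates, counting anything above 1 mg/L as resistant.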